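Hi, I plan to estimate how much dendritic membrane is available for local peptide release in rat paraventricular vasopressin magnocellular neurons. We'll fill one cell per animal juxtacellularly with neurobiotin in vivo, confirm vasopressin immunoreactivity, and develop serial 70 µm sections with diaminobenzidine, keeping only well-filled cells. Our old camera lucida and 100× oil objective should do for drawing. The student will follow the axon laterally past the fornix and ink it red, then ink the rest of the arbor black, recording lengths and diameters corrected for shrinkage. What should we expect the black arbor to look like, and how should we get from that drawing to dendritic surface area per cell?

We expect a fairly simple dendritic tree, typically two or three thick, often varicose processes that branch sparingly and run a few hundred micrometres, many toward the ventricle. But our black ink marks everything left after we trace one axon, so it represents dendrite only if the cell has no other axonal processes.

We can't assume that here. Magnocellular axons often arise from a dendrite and can give off collaterals. As I recall, some paraventricular vasopressin cells also carry additional axons projecting centrally, though I'm unsure how commonly. Following one axon past the fornix would catch its own branches but miss a second leaving the soma or another dendrite. Vasopressin staining won't separate them, since both compartments contain peptide, and keeping well-filled cells makes such fibres more likely to appear.

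Could they be too thin to matter? For illustration, 600 µm of dendrite at 2 µm diameter gives us about 3,800 µm², while 2 mm of axon at 0.5 µm gives about 3,100 µm². One misassigned axon could therefore nearly double our answer. Shrinkage is already being corrected, and the oil objective is adequate for thick dendrites, so neither poses a comparable risk.

For the calculation, we align sections and divide each dendrite into short segments, breaking at varicosities. We combine each drawn length with its change in focal depth by Pythagoras, correcting depth shrinkage separately. With corrected length L and end radii r₁ and r₂, we sum π(r₁ + r₂)√[L² + (r₁ − r₂)²]. This estimates the membrane potentially available for release.

The black arbor may thus contain long, thin axons alongside the dendrites, and summing it all risks a substantial overestimate. We should change the inking rule before drawing starts. The student should follow every process to its end, reserve black for thick, tapering dendrites, and ink any fine, non-tapering, far-running fibre red from where it becomes axon-like. We then sum only the identified dendrites and report ambiguous segments separately.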